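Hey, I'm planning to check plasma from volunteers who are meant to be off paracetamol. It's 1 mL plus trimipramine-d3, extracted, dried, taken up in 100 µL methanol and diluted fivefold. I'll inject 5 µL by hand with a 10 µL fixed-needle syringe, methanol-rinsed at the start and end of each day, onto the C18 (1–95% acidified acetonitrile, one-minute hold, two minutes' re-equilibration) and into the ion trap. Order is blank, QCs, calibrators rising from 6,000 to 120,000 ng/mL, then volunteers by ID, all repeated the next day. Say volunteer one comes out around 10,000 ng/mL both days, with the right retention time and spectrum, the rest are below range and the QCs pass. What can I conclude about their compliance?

I notice that the only positive is the sample injected straight after the 120,000 ng/mL calibrator, on both days. The retention time and spectrum tell me it is paracetamol, but not where it came from.

Could carryover supply 10,000 ng/mL? It would take about 8%. I doubt the column would do that, since paracetamol is weakly retained and washes off long before 95% acetonitrile. The syringe, though, isn't rinsed between injections, and a fixed needle holds very roughly 0.5–1 µL after the plunger is down. Against a 5 µL injection, that is about the amount needed. The internal standard can't correct it, because both extracts contain the same amount.

Would the controls notice? The blank precedes everything, and rising calibrators hide carryover, as can QCs run before them. Volunteer two would inherit roughly 800 ng/mL, below range. Repeating the order simply repeats the error.

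So I can't call volunteer one non-compliant, and I think syringe carryover is the likeliest explanation. I'd inject a blank after the top calibrator using the present routine, then run a fresh extract of volunteer one after a clean blank, rinsing thoroughly between injections. The others are below 6,000 ng/mL, which doesn't prove abstinence, since an ordinary dose falls below that within several hours.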